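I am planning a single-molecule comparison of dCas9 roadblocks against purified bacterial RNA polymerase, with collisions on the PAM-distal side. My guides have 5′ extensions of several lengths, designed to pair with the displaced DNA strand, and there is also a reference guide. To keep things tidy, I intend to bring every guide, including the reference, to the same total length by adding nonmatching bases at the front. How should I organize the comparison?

The nonmatching bases at the front are the detail that matters. They sit where the advancing polymerase rezips the bubble and begins displacing the guide. A loose 5′ tail raises read-through, probably by giving RNA–DNA separation a start. Your padded reference would be weakened, and the other guides would differ in both pairing and tail length.

Drop the padding and make three classes of guide: an unmodified reference, inverted repeats of five to seven nucleotides that bridge to the displaced strand, and a separate noncomplementary-tail control. Expect the bridges to block best and the tailed control worst. Support for the tail effect is limited and its length dependence is unknown, so pilot your own tail.

Allow about 100 collisions per guide to resolve 40% from 60%, or about 390 to resolve 40% from 50%, spread across chambers. Keep GreB and chase time fixed. Correct each guide for starting occupancy, inactive polymerase and spontaneous protein loss. Finally, confirm that the bridges remove the PAM-distal unzipping force dip in most traces and that PAM-proximal read-through stays near zero.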